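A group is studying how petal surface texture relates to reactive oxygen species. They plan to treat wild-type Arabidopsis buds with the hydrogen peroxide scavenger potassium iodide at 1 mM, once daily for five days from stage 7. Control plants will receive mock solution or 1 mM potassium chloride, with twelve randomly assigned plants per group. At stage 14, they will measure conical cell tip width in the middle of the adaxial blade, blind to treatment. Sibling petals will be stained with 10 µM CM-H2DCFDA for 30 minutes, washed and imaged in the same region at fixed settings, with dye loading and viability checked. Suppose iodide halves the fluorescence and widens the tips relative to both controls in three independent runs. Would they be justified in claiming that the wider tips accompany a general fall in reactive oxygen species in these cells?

The widening itself would be well supported. Random assignment, blind measurement at a fixed position and three independent runs leave little room for chance or selective scoring, while the chloride control accounts for potassium and added salt.

The dimmer staining would also be hard to dismiss as an imaging artefact. Poor uptake and dying cells are covered by the loading and viability checks. Iodide can quench fluorescein dyes, but halving their emission by collision takes concentrations on the order of 100 mM, so even considerable accumulation from 1 mM doses would fall short. Most probably, less dye is being oxidized.

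Which oxidants does that reflect? CM-H2DCFDA is trapped inside cells after esterases cleave it, so it says little about the cell wall, where plasma membrane NADPH oxidases release superoxide. Within the cell, it responds to hydrogen peroxide indirectly, through peroxidases or metals, and to some strong radical oxidants, but it reacts poorly with superoxide. The treatment has a similar bias, since iodide was chosen to remove peroxide. Because peroxide lies downstream of superoxide, removing it need not lower its precursor at all.

Petals with less peroxide and unchanged, or even increased, superoxide could therefore give the same halved fluorescence as petals in which both had fallen. Repeating the stain would reproduce that ambiguity every time. The difference matters biologically, because the two species can have distinct effects on plant cell growth and differentiation. Wider tips might accompany a shift in their balance, which the proposed wording would misreport as an overall decline.

The claim of a general fall would not be justified. That limit follows firmly from the chemistry, although what superoxide actually does in these petals remains unknown. The group should run the experiment as designed and report that iodide widens the tips and lowers intracellular oxidation of the dye, consistent with reduced hydrogen peroxide. Any broader statement should wait for a separate superoxide measurement in the same region at the same stage.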